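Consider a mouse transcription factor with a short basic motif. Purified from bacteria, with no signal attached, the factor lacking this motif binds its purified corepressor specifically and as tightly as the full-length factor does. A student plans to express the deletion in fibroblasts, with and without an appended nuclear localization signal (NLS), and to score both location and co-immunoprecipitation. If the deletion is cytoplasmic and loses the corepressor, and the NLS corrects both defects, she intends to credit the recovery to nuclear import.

**1. When can this kind of rescue mislead?**

It can mislead when the rescue is the only evidence that binding survives without the motif. With tagged VIN3 and VAL1 overexpressed in HEK293T cells, an appended NLS restores the deletion's co-IP, although altering one residue of the native motif removes most or all co-IP from a protein that is still nuclear. Without independent binding evidence, one would therefore mutate the third residue of the NLS core, append nothing, check location and repeat the co-IP.

**2. Does the student need those mutants?**

No. Her purified deletion already binds specifically and at full strength with no NLS attached. The interaction thus requires neither a stand-in basic motif nor importin, and the appended signal has no binding defect to conceal.

**3. How should she run and interpret the experiment?**

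She should compare wild type, deletion and NLS-bearing deletion as planned, imaging each and including equal inputs and a tag-only control in the co-IP. If nuclear location and association return together, she should conclude that the NLS rescued association by restoring import.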